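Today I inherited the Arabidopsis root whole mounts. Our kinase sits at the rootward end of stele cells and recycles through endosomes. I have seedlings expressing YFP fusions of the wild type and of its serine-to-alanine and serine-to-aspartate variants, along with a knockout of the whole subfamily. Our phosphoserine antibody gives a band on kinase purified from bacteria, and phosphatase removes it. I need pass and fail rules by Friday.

I should base the rules on brefeldin-treated wild type and, if the antibody recognizes it, the aspartate line. Requiring a stained rootward membrane in untreated wild type could fail sound runs, since the kinase may carry phosphate only briefly as it leaves. The bacterial band cannot settle this, because kinases often come out of bacteria already phosphorylated.

First I will repeat the blot with both variants added. A strong aspartate band beside weak alanine and phosphatase lanes would give me a candidate positive whose epitope the root cannot erase. If it stains at membranes where wild type is dark, poor penetration becomes unlikely.

Then I will split every genotype between solvent and brefeldin A, starting at 10 µM for 30 minutes, and measure signal and YFP colocalization at the membrane and in internal bodies separately.

Provided independent runs confirm the pattern, passing will mean that aspartate tracks YFP, trapped wild type gains internal signal, and treated alanine and knockout roots do not. This expectation comes from a single antibody and overexpressed protein, so my own controls must set the numbers.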